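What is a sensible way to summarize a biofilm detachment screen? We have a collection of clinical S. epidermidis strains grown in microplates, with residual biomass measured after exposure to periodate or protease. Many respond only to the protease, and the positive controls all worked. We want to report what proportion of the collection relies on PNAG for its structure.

A quick tally could underestimate that proportion by counting mixed matrices as protein-only. PNAG can be essential in a protease-sensitive film that periodate fails to remove, even with successful controls.

Expose washed wells to the PNAG-degrading enzyme dispersin B for 30 minutes at 30°C, using 20 µg/ml. Count strains as PNAG-dependent when staining drops below matched buffer wells by clearly more than replicate variation, and as mixed when protease also works.

The shortfall varies by laboratory and may be zero, so include parallel periodate wells to measure your own.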